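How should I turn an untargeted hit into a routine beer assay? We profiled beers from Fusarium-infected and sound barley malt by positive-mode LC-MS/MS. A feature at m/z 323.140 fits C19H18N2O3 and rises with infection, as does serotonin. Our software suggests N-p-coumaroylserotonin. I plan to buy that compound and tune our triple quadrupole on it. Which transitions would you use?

Build the transitions from the beer's own spectrum, starting with 323.1 → 131.05. In beer from F. culmorum-infected malt, this feature can rise with serotonin and broadly resemble coumaroylserotonin in MS/MS, yet be a different compound. It gives cinnamoyl at m/z 131.050 instead of coumaroyl at 147.044, which places the extra oxygen on the amine half. The precursor mass is identical, so an assay tuned on your purchased standard could miss the marker entirely.

1. Find the acyl ion in your sample spectrum and subtract it from the calculated precursor, 323.139. An ion at 131.049 leaves 192.090, which fits oxygenated serotonin or an isomer. An ion at 147.044 leaves serotonin, 176.095. Caffeoyl at 163.039 leaves tryptamine, 160.100.

2. If you see cinnamoyl, optimize collision energies on an infected-beer extract and test 103.05 and 77.04 as qualifiers. Keep 323.1 → 147.04 during development to distinguish the coumaroyl isomer.

3. Search for relatives with the same acyl ion. Look slightly later in the run for m/z 307.144, tentatively cinnamoylserotonin, with the same cinnamoyl fragments and an amine ion at 177.103 from loss of 130.042.

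4. Spike authentic coumaroylserotonin into the extract. A separate peak with a different acyl ion excludes that identity.

5. Confirm that your transitions coelute with the untargeted feature and are elevated relative to uninfected control beer.

Fragmentation supports the cinnamoyl group, but the amine's structure and oxygen positions remain unconfirmed. Report a putative oxygenated cinnamoyl-serotonin derivative, and use relative responses until a matching standard is available. The evidence for this assignment is narrow, and other materials may contain genuine coumaroylserotonin, so repeat the first step for each new matrix.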